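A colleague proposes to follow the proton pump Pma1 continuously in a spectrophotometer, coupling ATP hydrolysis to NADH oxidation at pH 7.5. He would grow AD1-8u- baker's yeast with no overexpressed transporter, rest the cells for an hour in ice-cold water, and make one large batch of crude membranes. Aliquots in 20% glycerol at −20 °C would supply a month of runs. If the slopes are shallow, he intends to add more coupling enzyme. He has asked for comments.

The membrane supply is the weak point. In crude AD1-8u- membranes assayed by phosphate release at pH 7.5, an hour's starvation in ice-cold water plus −20 °C storage makes Pma1 undetectable within four days, glycerol notwithstanding. Without an overexpressed transporter, starvation by itself costs about four fifths of the activity, and freezing and thawing by itself about half. An NADH readout depends on the same hydrolysis, so he should expect the same problem. Extra coupling enzyme cannot report ADP that the pump never makes.

I recommend these changes.

1. Spin the cells out of their growth medium and break them at once. Prepare a small batch for each day's runs and never freeze it. This is the change that matters most.

2. Confirm that a little added ADP gives a rapid fall in absorbance at 340 nm, with and without inhibitors, and that doubling the membrane protein doubles the slope.

3. Record replicate traces at 30 °C with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both inhibitors.

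4. Subtract the rate with both from the rate with oligomycin alone. Vanadate sensitivity alone would count other ATPases as Pma1, and even this difference includes any vanadate-sensitive transporter that resists oligomycin. Convert slopes using NADH's absorption coefficient of 6.22 per mM per cm, with one NADH consumed per ATP.

5. Report a difference within replicate scatter as undetectable. If fresh membranes are weak, check the preparation, then try pH 6–6.5, nearer the pump's optimum, making sure the coupling system still keeps up.

Whether a stock at −80 °C would serve is an open question. To find out, he can assay an unstarved preparation fresh and again after the intended storage time, and adopt the stock if activity holds. He should start the project with membranes made each morning.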